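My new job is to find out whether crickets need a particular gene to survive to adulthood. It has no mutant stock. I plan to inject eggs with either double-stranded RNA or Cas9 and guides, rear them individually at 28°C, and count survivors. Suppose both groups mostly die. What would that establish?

I have two tools but just one endpoint, and measurements with the same limitation can mislead in unison. I remember that three standard yeast assays all overlook a change in cell shape, because each registers only inhibition or death. My count likewise can't tell death by gene loss from death by side effect, so I could wrongly label this gene essential.

I can only suspect that in crickets, but in Drosophila, RNAi and somatic CRISPR can both incapacitate adults whose null counterparts are healthy. Before claiming a requirement, I'll breed two independent, sequenced null alleles and count offspring carrying both at 28°C. If they thrive, I'll inject each reagent into null and wild-type eggs. Compensation should spare the nulls, whereas an artifact should still kill them.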